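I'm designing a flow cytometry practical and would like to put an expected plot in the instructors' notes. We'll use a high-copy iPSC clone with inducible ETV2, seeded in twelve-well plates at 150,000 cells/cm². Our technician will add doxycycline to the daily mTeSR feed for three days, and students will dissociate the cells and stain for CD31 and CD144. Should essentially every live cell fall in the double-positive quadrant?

Your prediction rests on the inducer alone, while the feed is simply carried over from routine culture. When cells are pushed toward a new identity, the proportion that arrives can depend on everything else they are exposed to. Even genetically identical cells need not all make the change.

In your practical ETV2 supplies the push and mTeSR the surroundings, and that pairing tends to give roughly 80% double-positive cells. Instructors expecting a single population might mark down a real negative fraction as poor staining or gating.

The induction medium can shift this figure a long way, in an order you couldn't guess. Moving to the differentiation medium LaSR can drop it to around 30%, whereas plain DMEM/F12 can lift it above 90%. Insulin added to the plain medium lowers purity, but it can't be the whole explanation, as mTeSR also contains it. The cause remains open, and other groups have had mixed results, so rehearse with mTeSR and plain DMEM/F12 and print your own plots.

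For the best chance of a nearly uniform sample, keep your seeding density so that the wells are almost confluent the next day. Then replace mTeSR with DMEM/F12 plus 1 µg/mL doxycycline, and add nothing else for three days. Warn the technician that cell numbers will decline. If students need more cells, replate on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and hold the class on day 5.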